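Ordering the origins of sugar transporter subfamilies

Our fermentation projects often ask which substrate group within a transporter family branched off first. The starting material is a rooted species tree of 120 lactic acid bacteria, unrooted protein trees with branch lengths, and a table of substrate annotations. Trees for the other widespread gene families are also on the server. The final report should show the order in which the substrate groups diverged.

1. Root each tree by minimal ancestor deviation (MAD), because branching order depends on the root. MAD minimizes the root mean square of 2d(a,i)/d(i,j) − 1 across leaf pairs i and j, with a their ancestor and d path length.
2. Reconcile against the species tree and calculate transfers per leaf. Counts depend on costs and tree error, so the following cutoffs are approximate.
3. Keep MAD above 0.05, or 0.1 for nearly error-free trees, and for poorly resolved families. Even tuned reconciliation does worse there. Heavy transfer moves its roots tipward, making recent groups look ancient.
4. Reroot the others by parsimonious reconciliation at loss 1, duplication 2 and transfer 5. This places roots better than the default transfer cost of 3, though it may not improve event counts or inferred family origins.
5. Divide the smaller root clade's size by the larger's. Across widespread families, this should resemble the species tree's ratio if transfers rarely cross its deepest split. Agreement is only indirect support.
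6. Read off the divergence order, flagging families with very uneven rates, because these weaken MAD.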